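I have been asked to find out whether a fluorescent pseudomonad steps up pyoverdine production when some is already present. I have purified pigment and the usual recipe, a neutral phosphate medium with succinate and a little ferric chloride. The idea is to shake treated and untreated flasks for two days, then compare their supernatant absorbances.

What will my untreated flasks be doing? On 2 µM ferric chloride, they will probably be producing heavily. Supplying pyoverdine would ease their iron shortage, and I could mistake an inducer for an inhibitor.

I need a quiet baseline, so I'll use 2 µM freshly dissolved ferrous sulfate, added after the pigment to allow binding before precipitation. Although Fe(II) oxidizes, repression can last both days without a chelator. That may vary by strain, so I'll check that untreated cells grow and make almost none. Then I'll subtract my dose and compare.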